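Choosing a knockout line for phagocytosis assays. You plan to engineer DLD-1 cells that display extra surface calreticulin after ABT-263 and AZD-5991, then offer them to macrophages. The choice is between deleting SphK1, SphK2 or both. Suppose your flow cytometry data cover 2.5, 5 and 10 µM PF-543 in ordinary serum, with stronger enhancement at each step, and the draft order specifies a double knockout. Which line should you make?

Hold the order, because these concentrations inhibit both kinases and cannot tell you whether one deletion would do. At 100 nM, PF-543 is selective for SphK1, and it increases this drug-induced signal by about two-fifths in DLD-1 cells kept in delipidated serum. A single deletion is therefore a plausible choice.

1. Rinse day-old cultures and supply 5% ordinary or delipidated serum, matched by lot. Both are needed because it is unclear whether lipid removal matters.
2. Set a comparable, submaximal stimulus in each. For delipidated serum, begin with 0.25 µM ABT-263 and 0.125 µM AZD-5991.
3. Expose stimulated and unstimulated wells to vehicle, 100 nM or 5 µM PF-543 for 20–24 hours.
4. Normalize to stimulus alone in the same serum.
5. Continue in ordinary serum if 100 nM is effective there, or otherwise in delipidated serum. If both fail, inspect the 5 µM control and verify SphK1 inhibition first.
6. Knock down each kinase, with and without inhibitor. Overexpressing SphK1 is no substitute, since in DLD-1 it lowers induced calreticulin even without PF-543.

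Order the deletion whose knockdown imitates PF-543 and leaves little additional drug response.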